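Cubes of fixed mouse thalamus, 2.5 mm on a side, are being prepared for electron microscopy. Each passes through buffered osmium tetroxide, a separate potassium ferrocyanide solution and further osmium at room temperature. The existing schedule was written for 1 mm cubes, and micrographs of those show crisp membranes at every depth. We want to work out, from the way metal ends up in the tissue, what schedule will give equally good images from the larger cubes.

Diffusion time grows with depth squared, so osmium needs about 2.5² = 6.25 times longer. However, retained stain equals metal deposited minus metal removed, and ferrocyanide can remove osmium. Its exposure at any depth equals bath time minus arrival time, so the surface always gets most. Brief baths can therefore undertreat the core, while prolonged ones can bleach and eventually disintegrate the exterior. Scaling predicts arrival alone, and no safe limit is agreed. Hence, follow a complete validated protocol, or vary only this bath over roughly 1.5–24 hours and select the shortest giving good edge and core micrographs.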